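A gut physiologist would assume that any painful inflation of the colon tests a pain-signalling peptide. But blockers of substance P reduce nerve firing during prolonged, strong inflation and not brief inflation, which probably releases too little.

Similarly, spotless bedding seems a fair surface for testing whether mouse pups approach their mother. Many freeze, probably from unfamiliarity, unless some home bedding is mixed in. Both tidy tests omit what brings the response out.

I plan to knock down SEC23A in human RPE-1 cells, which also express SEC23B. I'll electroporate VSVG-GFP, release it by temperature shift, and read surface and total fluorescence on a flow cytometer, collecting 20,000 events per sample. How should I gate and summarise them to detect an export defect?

A gate can also omit the revealing condition, making a real requirement look negligible. One drawn around the main, modestly expressing population would be my brief inflation. The pups lack a cue, whereas I'd lack load, so I need only retain cells already present.

In HeLa cells, this knockdown inhibits transport by about 30% in high expressers and 10% elsewhere, probably through SEC23B compensating at low load. For RPE-1 that is only a suspicion. I'll keep bright, viable singlets on scale, set three GFP gates with the control's top fifth as high, and report median surface-to-total ratios for each. If the pattern carries over, knockdown and control should diverge as GFP rises.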